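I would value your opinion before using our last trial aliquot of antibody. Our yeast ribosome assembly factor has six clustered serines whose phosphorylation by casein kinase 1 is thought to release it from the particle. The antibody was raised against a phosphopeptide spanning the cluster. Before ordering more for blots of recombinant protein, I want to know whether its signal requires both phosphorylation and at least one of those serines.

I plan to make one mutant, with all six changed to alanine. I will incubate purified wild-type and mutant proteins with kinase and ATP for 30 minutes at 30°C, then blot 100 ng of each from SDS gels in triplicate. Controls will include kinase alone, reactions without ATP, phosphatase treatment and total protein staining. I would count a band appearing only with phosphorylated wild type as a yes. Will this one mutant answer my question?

Changing all six serines together fits the question you have asked. If the signal needs at least one of them, removing the whole cluster must abolish it, whereas single substitutions could leave the antibody binding to a neighbouring site. You will not learn which serine matters, but you do not need that to place your order.

Could the mutant lose its band for a trivial reason? Degradation, underloading or poor transfer would show in your total protein stain, and SDS largely removes differences in folding before the antibody sees the protein. Kinase alone covers a band from autophosphorylated casein kinase 1. Omitting ATP and adding phosphatase test the need for phosphate in two independent ways, so an antibody that simply prefers serine to alanine would not pass your test.

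A subtler possibility is that the substitutions prevent phosphorylation elsewhere, since this kinase often uses one phosphate to prime the next. That would limit a claim about exactly which phosphate the antibody touches. The signal would still depend on those serines, however, which is all you are claiming, and an antibody raised against this very phosphopeptide is most likely to bind there anyway.

The same preference for priming means that recombinant wild type might be phosphorylated inefficiently. Casein kinase 1 can also act on unprimed sites, particularly with purified components, and 100 ng is ordinarily ample for a blot even if only part is modified. If the reaction did fail, you would get a blank wild-type lane. That would be inconclusive about the antibody, but it could not produce the pattern you have defined as a yes.

So this one mutant is enough, and further mutants would use scarce antibody on questions you have not asked. Run the blots as designed. If the band appears only with phosphorylated wild type and disappears with phosphatase, you can be confident of both requirements and order more for your recombinant protein work.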